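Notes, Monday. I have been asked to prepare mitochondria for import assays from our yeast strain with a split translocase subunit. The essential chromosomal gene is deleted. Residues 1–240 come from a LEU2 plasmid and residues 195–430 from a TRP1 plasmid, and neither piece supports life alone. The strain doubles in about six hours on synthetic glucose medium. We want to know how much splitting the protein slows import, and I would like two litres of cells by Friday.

My first thought is YPD, since the cells need both plasmids anyway. But they really only need the protein's function, and both inserts encode residues 195–240. Recombination there could rebuild the whole gene and make one plasmid dispensable. Those cells would outgrow the rest and make import look too healthy. One unselected night may be enough to give full-length protein, although the evidence is thin and the mechanism unconfirmed.

So I will use synthetic glucose medium lacking leucine and tryptophan at 30°C for the plate, starter, preculture and final overnight culture. That should remove recombinants that shed a marker. The full-length control, carrying both markers, gets the same medium.

Each stage takes the doubling time × log2(target OD/starting OD), so going from 0.05 to 0.8 needs 24 hours. I will harvest in log phase and add flasks if I need more cells.

A recombinant could keep both markers, so I will blot every preparation beside the control with antibodies recognising both pieces. Any preparation with a full-length band gets discarded.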